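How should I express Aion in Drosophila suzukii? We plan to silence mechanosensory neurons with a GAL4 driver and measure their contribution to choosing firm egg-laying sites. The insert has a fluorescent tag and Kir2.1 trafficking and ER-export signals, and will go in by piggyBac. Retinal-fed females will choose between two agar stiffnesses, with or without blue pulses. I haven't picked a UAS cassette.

Best answer: Your insert comes with aids to membrane delivery. Stack those on strong transcription and a channel can disrupt neurons without being activated, conceivably through leak or overload. If unlit females already discriminated poorly, you'd underrate the neurons.

That's only a suspicion in suzukii. In melanogaster larval nociceptive interneurons, this Aion impairs baseline behavior at 20xUAS and silences adequately at 5xUAS. Yet KCR1 with the same signals is best started at its validated 20xUAS.

I'd begin your Aion at 5xUAS and test each insertion separately, since position affects expression. Compare unlit, retinal-fed females with driver-only and effector-only controls. If their preference is abnormal, rule out stray light and retest after 595 nm closing light, then move to a weaker line if needed. Add UAS repeats only if inhibition stays weak with ample retinal and light, and recheck the baseline afterward.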